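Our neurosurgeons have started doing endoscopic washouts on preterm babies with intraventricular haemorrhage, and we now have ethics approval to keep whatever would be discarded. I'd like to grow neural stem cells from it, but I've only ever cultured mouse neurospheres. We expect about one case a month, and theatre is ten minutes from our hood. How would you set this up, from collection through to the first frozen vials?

I'd grow them as adherent cultures, which are easier to clear of blood, and put spare cells into suspension as a backup. Rehearse on an established human line first, since cases are scarce.

- Ask theatre for the first syringe of bloody CSF, drawn gently before any irrigation, capped and labelled. Make this your main culture, with irrigation fluid and tissue fragments kept separately as backups. Despite their volume, washings tend to give cultures much poorer in CD133-positive cells, so pooling would probably lower purity. That may vary between centres, so compare both at passage 3 in your first donors.
- Confirm consent, record volumes and timings, carry it cool and aim to plate within two hours. Work at containment level 2.
- Spin at 300 to 400 g for 10 minutes and wash. Loosen fragments with Accutase for 5 to 10 minutes at 37°C. Cultures establish without removing red cells, but if they swamp the pellet, try brief ammonium chloride lysis on half.
- Plate each fraction separately on poly-L-ornithine and laminin (10 µg/ml), or Matrigel, at roughly 100,000 viable nucleated cells per cm², as many will be leukocytes.
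- Use DMEM/F12 with GlutaMAX, N2, B27 without vitamin A, 20 ng/ml each of EGF and FGF2, 2 µg/ml heparin and penicillin/streptomycin. LIF at 10 ng/ml helps longer expansion.
- Change the medium at 24 to 48 hours, replating any floating aggregates, then half-feed every two to three days.
- Passage with Accutase at about 80% confluence, splitting 1:2 or 1:3. Overnight Y-27632 at 10 µM helps survival.
- Freeze from passage 2 or 3, at about a million cells per vial in 10% DMSO or CryoStor CS10. Cool at 1°C per minute and transfer to vapour-phase nitrogen the next day.

Compared with mouse cells, these divide slowly and dislike being sparse or triturated hard. Allow roughly four to eight weeks to the first vials, and keep unpromising wells for a month. If little attaches, let aggregates form in low-attachment plates, then plate those onto laminin.

Before relying on a bank, test for mycoplasma, thaw one vial, and check SOX2, nestin and CD133, with CD45 to exclude blood cells. Follow with differentiation and a karyotype. Freeze the first cleared supernatant too, if consent allows, as it's valuable for biomarker work.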